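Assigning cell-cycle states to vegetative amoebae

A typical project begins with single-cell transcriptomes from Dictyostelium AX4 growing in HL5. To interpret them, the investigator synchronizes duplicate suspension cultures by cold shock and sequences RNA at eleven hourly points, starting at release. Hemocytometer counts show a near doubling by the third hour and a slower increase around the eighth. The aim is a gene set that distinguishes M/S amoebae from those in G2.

Build the set from genes that peak ahead of the second division, at roughly 5–7 hours, and significantly exceed their 3-hour level. Omit hours 0–2 from this comparison. Despite its tighter synchrony, the first division is a poor model of unperturbed M/S expression. Transcript peaks also precede division, and by hour 3 growth genes dominate, so a signature centered there can be inverted.

Because support for these timings is limited, confirm the windows by overlap with markers from unsynchronized cells, and check the scores independently with a PCNA reporter.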